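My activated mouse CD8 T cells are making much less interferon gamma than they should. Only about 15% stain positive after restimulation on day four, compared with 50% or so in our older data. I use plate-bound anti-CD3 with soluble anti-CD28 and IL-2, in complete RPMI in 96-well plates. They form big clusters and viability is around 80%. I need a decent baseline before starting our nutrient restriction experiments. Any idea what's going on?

I'd first suspect overgrowth, because activated CD8 cells quickly exhaust a 96-well culture, and low glucose and acidity suppress interferon gamma. Take them off anti-CD3 at 48 hours, split daily to about 0.5 million per mL with fresh IL-2 and 50 µM 2-mercaptoethanol, and restimulate in fresh medium.

Weak restimulation or staining comes next. Compare your method with PMA (50 ng/mL) and ionomycin (500 ng/mL) for four hours with fresh brefeldin A, gating on live cells. Do this on both split and unsplit cultures to separate the causes.

If everything stays low, add 10 ng/mL IL-12 during priming as a positive control. A rescue suggests weak differentiation, so check whether your serum or IL-2 lot has changed. No rescue points to the staining antibody or permeabilisation.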